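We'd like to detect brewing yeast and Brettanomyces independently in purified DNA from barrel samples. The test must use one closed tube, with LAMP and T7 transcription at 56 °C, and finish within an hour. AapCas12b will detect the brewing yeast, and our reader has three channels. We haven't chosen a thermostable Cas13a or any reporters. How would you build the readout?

Whatever you choose, both enzymes will have access to both reporters. It is tempting to give each its favourite substrate, but a preference says little about what else an enzyme accepts, and a cut reporter glows the same whichever enzyme cut it. If your brewing-yeast enzyme attacks the second reporter, clean barrels will seem to contain Brettanomyces.

Although regarded as a DNA cutter, activated AapCas12b can cleave most tested RNA reporters, including the mixed-base one that TccCas13a favours. Poly(U) is spared. AapCas12b and TccCas13a have also been combined without reported trouble, so let your own mixture decide.

First test each activated enzyme against each candidate reporter at 56 °C. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer, beside a no-target reaction. Then give the intended full mixture only the brewing-yeast target. If the mixed-base channel stays flat, TccCas13a can report Brettanomyces.

If it lights, keep TccCas13a for an internal control at most. Use AapCas12b with 4 µM poly(T) reporter and HheCas13a with 1 µM poly(U), starting at 80 nM of each enzyme–guide complex. HheCas13a can fail in a single tube, so screen its primers and guides and verify the one-pot signal before ordering in bulk.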